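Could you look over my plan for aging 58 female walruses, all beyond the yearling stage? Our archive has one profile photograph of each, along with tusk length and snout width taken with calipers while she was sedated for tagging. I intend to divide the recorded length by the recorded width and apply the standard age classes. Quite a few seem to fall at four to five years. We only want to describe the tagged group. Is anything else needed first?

Your plan is sound. Tusk ratios make animals seem too young when the lengths are read from images, because a tusk angled toward or away from the lens looks shortened. That is when it pays to search many frames for the squarest view. Your lengths came from calipers on the animals themselves, so camera angle never entered the numbers.

Go ahead and divide tusk length by snout width. Assign each female to the oldest class whose lower limit she reaches: 0.10 for age two, 0.27 for three, 0.45 for four to five, 0.65 for six to nine, 0.94 for ten to fifteen, and 1.27 for over fifteen. Then tabulate the counts and proportions.

Report the four-to-five-year-olds as you find them. You have no reason to seek video, merge classes on account of head posture, or warn of a downward bias from viewing angle. As usual, call the classes estimates, since tusk growth varies among individuals and neighboring classes overlap, notably four to five and six to nine.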